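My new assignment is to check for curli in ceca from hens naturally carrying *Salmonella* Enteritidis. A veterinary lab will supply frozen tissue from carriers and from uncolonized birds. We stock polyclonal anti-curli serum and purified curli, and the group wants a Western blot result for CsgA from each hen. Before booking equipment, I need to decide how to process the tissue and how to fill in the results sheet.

These fibers will have to come out of gut tissue, while my standard is already purified. That matters because a good standard lane doesn't demonstrate tissue recovery. In colon from mice infected with *Salmonella* Typhimurium, one formic acid treatment leaves anti-curli signal in the well, probably because the fibers are incompletely depolymerized. After three rounds, monomer and dimer appear in mouse colon and cecum, though not in every animal. It isn't established that this carries over to hens with Enteritidis, so I'll start from three rounds and build in a check.

1. I'll pulverize each cecum under liquid nitrogen and boil 50 mg in 500 µL of 1× SDS sample buffer for 10 minutes.
2. I'll pellet it at 25,000 × g for 5 minutes and wash twice with water.
3. In the fume hood, I'll add 500 µL of 90% formic acid, then freeze at −80°C for 1 hour and dry for 24 hours in an acid-compatible lyophilizer. This step is done three times altogether.
4. I'll take up the residue in 50 µL of 1× sample buffer, spin for 2 minutes at 25,000 × g, and load 20 µL of supernatant unboiled.
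5. I'll transfer with the stacking gel and wells in place and probe with our serum.

Acid-treated purified curli will mark monomer and dimer. Ceca from uncolonized birds get the same handling, to show nonspecific signal.

For the check, I'll divide one powder that I expect to contain curli into equal aliquots and run one round beside three on the same blot. Stronger subunit bands after three would mean that a single round under-detects in this material.

On the sheet, hens without bands will read "CsgA not detected," and any signal confined to the well will be noted as inconclusive. I'm booking the lyophilizer for three consecutive runs.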